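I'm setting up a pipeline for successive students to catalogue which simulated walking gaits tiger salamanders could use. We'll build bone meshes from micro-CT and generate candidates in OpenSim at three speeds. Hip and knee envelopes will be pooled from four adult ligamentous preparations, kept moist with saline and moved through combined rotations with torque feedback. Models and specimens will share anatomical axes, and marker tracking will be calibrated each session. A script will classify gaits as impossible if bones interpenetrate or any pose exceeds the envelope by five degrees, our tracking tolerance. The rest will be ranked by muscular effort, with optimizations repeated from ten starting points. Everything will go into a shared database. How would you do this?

The exclusion step deserves the most scrutiny, because later students will probably treat "impossible" as settled. Shared axes and session calibration deal with most registration error, saline limits stiffening from drying, and combined rotations avoid treating each joint limit as independent. Ten starting points give reasonable protection against poor optima, although effort can only rank the gaits that survive.

The harder question is whether a manipulated dead joint sets an outer limit for a living one. Removing muscle usually increases mobility, which would make your filter safely permissive. However, your envelope contains only the poses the operator reached under the chosen torque. In a walking salamander, muscle forces and body weight compress and slide soft, cartilaginous joint surfaces, potentially allowing combinations of rotation that handling never produces. Pooling four specimens won't remove a bias they all share, and five degrees covers tracking error without allowing for different loading. Since one stray pose rejects a whole gait, even a small gap in the envelope could eliminate normal walking.

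The collision test has a related weakness. Unstained micro-CT largely misses the thick cartilage at salamander joints. If you retain the scanned spacing, the test should be mostly permissive, but seating bone against bone or misplacing a fixed rotation centre could create false collisions.

I would build the pipeline with two changes. First, before filling the database, record a few live tiger salamanders at your three speeds, ideally with biplanar X-ray, and pass their strides through both filters using the same axes. Any rejected real stride shows that the joint geometry or margin needs revising. Second, replace "impossible" with "outside the measured envelope" or "model collision", storing the size of each violation and keeping those gaits available for ranking. I am fairly confident that the present rule risks false exclusions, though I can't say how many.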